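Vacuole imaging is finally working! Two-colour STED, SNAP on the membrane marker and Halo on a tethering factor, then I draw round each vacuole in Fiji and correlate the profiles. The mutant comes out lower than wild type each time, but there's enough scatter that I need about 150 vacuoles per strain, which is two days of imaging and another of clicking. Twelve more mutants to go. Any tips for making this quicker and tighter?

Before doing twelve more, check whether the tether is sparse in STED or dimmer in the mutant, because chance detection lowers the correlation and adds scatter. In your existing images, measure background-subtracted tether intensity on the rim relative to the whole cell.

If that separates the strains, screen by confocal, with dozens of cells per field, and save STED for the interesting mutants. For patterns, if the tether is scattered dots, tag it with GFP and record it confocally, sampling more molecules per spot. Give the marker STED and Halo, which usually labels better than SNAP. Resolution drops to about 250 nm, so pilot wild type and your dimmest mutant to confirm scatter falls. Keep dual STED if both label densely. Use saturating labelling, and compare similarly sized vacuoles at their equators and at matched brightness.

Either way, automate the clicking. Segment on the membrane channel with Cellpose or a Fiji threshold macro, extract fixed-width rim profiles, and validate against your hand tracings. Include wild type every session, and try three independent cultures of 30 to 50 vacuoles each, subsampling your data to check that's enough.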